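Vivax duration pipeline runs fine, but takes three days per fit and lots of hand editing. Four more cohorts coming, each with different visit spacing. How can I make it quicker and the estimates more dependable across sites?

My best bet is to replace any sampling of individual infection histories with a continuous-time hidden Markov model. The forward algorithm sums over those histories, often cutting days to hours, and using actual days between visits accommodates every schedule. Profile a short run first to confirm where the time goes, then work in this order.

1. Script the hand edits. Use one format for visits, genotypes and treatments, distinguish missed visits from negatives, and keep corrections and site settings in separate files. Snakemake or R's targets will rerun only what changes. Check that you reproduce your current input before altering the model.

2. Make the likelihood cheap. Use Stan or TMB, and calculate transition matrices once per distinct gap and covariate group. In Stan, start with four parallel chains of 1,000 warmup and 1,000 sampling iterations, aiming for R-hat below 1.01 and effective sample sizes above 400.

3. Constrain relapse and detection. Persistence with missed detections can look just like clearance followed by relapse, so use regional relapse priors and replicate typing. Model treatment explicitly so that it isn't counted as natural clearance.

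4. Simulate each site's schedule. Fit about 100 datasets per site, with true durations spanning roughly 30 to 180 days, and check bias and interval coverage. With one marker, relapse models can split long infections into short ones despite good priors, underestimating both duration and time to relapse. Unless you recover the long durations, report your estimate as a probable lower bound. Also thin your most frequently sampled cohort to the other schedules, which shows how much difference spacing alone creates.

5. Fit sites separately, then partially pool duration if they are compatible, though pooling won't remove a bias they share. Keep infection, relapse and detection rates specific to each site.

If you already use the forward algorithm, slow fits may reflect duration trading off against relapse, so start with step 3. Maximum likelihood with profile intervals is a faster alternative for large cohorts and the simulations. If rewriting is impractical, automate the cleaning and run all cohorts simultaneously on a cluster, debugging on 50 participants first.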